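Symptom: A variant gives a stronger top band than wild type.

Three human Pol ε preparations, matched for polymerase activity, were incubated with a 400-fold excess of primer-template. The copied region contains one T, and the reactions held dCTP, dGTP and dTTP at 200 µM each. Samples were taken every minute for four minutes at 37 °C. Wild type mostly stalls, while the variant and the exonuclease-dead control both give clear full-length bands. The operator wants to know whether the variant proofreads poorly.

The natural first move is to quantify the bands and read the extra bypass as a sign of weakened proofreading. Here that is the right move.

Such comparisons become misleading when the test base is C and dGTP is left out. At 200 µM dNTPs, normal human Pol ε then reads through about as well as the exonuclease-dead form, chiefly by incorporating A. This reaction tests T, which, like A and G, allows proofreading to show. It also has the high nucleotide levels and surplus DNA required, and the controls are visibly different. No redesign is needed.

Proceed as follows.

1. Measure the stalled and full-length bands in every lane and subtract background. Do not count primer that was never extended.
2. Express bypass as 100 × full-length / (full-length + stalled).
3. Verify that total product grows over the four minutes and that much of the primer is still unused.
4. Verify that the bypass percentage is flat over time. An increase suggests that enzyme is rebinding stalled strands, in which case repeat with less enzyme or earlier samples.
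5. Average the time points for each preparation and compare the variant with both controls.
6. Report a value well above wild type and near the exonuclease-dead control as consistent with impaired proofreading. For direct evidence about excision, give the variant a mismatched primer in the absence of dNTPs.

Keep the nucleotides at 200 µM in replicates, because dropping to the cellular range of about 5–35 µM can hide the difference. State the result as a relative ranking under forced conditions, with no claim about mutation frequency in cells.

The base-by-base pattern has limited support, and not all laboratories see the same thing. Confirm from your own numbers that the controls separate, and include both again whenever the template changes.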